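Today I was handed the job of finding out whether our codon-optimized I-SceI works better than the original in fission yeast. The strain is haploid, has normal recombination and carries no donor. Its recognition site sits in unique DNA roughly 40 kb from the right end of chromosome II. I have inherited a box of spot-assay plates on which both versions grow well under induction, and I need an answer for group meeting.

I can't call either version weak from these plates. If nothing beyond the site is essential, cells can shed the tip, chew inward some 20 kb to a repeat, and recombine to get a new end. Almost all could survive being cut. That isn't established for every site, so I'll check ours with an early Southern blot. For the comparison, I'll put the site at lys1, between essential genes, and confirm that cutting kills. Then I'll divide induced by uninduced colony counts and normalize to a no-site strain. The lower value wins.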